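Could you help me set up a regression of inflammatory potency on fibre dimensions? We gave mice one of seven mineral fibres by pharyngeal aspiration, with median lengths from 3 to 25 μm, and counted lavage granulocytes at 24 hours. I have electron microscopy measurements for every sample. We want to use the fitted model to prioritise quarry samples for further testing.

Check your response variable before fitting. Long fibres can inflame tissue severely while yielding modest lavage counts, possibly because congested regions release few cells. That could flatten or reverse your length trend.

Dose additional mice identically, including vehicle, short-fibre and long-fibre controls. At 24 hours, fix their lungs unlavaged and score coded sections of every lobe for infiltrates, early granulomas and interstitial thickening. Rank on both readouts. Report fibres with severe lesions but modest counts as unresolved, and avoid training the model to call them mild. The bias is too poorly characterised for numerical correction.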